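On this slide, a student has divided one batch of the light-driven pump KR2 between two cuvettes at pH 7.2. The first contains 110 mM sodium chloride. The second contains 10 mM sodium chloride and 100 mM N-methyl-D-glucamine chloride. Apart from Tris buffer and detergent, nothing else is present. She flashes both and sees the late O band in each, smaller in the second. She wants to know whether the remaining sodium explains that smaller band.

Yes, that is the sensible reading. You would hesitate if she had substituted potassium, which KR2 can pump weakly and which can add its own O signal. Laboratories differ on that, so check it whenever your buffers contain potassium. Hers contain none, and her bulky substitute is not transported. She can subtract each pre-flash baseline, normalise for protein and excitation, and compare the peaks. She should report a sodium-dependent O signal that shrinks as sodium falls, remembering that a ratio of band heights is not a ratio of pumping rates.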